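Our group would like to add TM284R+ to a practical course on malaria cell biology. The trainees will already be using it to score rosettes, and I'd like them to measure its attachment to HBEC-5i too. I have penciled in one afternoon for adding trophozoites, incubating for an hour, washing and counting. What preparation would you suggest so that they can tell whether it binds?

Reserve two days, so that the trainees can add rings on the first and count on the second. A rosetting line can look negative after an hour despite being able to bind. IT/R29 binds HBEC-5i about eight times better after overnight coculture from rings. For TM284R+, the advantage is only anecdotal, and the approach performs differently in different labs, so rehearse it.

1. Dilute unpurified rings to 5% parasitemia and 1% hematocrit in supplemented DMEM-F12 with 10% fetal bovine serum.
2. Pipette 500 µl per well into eight-well chamber slides over 70% confluent. Keep them still overnight at 37°C in 5% CO₂.
3. Prepare one-hour trophozoite slides in that medium, also unshaken, and include a known binder and nonbinder.
4. Lift off the chambers. Give every slide 30 minutes upside down on tube lids in a 90-mm dish with 10 ml of warm, bicarbonate-free RPMI, pH 7.2.
5. Count ten fields.

Should only the known binder stick, check for washing losses. Keep your single afternoon if both starts bind comparably above background, and teach the two-day version if rings are clearly ahead.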